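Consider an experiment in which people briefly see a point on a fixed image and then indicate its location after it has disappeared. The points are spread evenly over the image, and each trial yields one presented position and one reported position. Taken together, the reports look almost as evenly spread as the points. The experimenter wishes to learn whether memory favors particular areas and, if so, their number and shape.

Every report contains a little of the observer's expectations, so reproducing reports repeatedly compounds whatever expectations people share.

Write that shared prior as π, and let L(m|x) describe the memory m produced by location x. An observer sampling the posterior reports y with density L(m|y)π(y)/Z(m), where Z(m) = ∫L(m|x)π(x)dx. One trial thus has the transition density

T(y|x) = ∫L(m|x)L(m|y)π(y)/Z(m) dm.

Multiplying by π(x) and integrating over x cancels Z and leaves π(y). Provided chains can explore the image, repeated transitions converge to π.

Accordingly, launch about 500 chains uniformly, give every report to a new observer, and continue for around 20 transitions, or longer if change persists. Estimate π by averaging Gaussians centered on the endpoints, with widths near 0.025 of image size for shapes and 0.04 for scenes. Check the shared-prior assumption with single-person chains.

A four-prototype model restricts π before any data arrive, whether its points occupy quadrant centers or corners. The unrestricted estimate can reveal more modes, typically of varying strength and extent near edges and vertices. Since viewing time affects the map and smoothing merges peaks, every count is conditional on both.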